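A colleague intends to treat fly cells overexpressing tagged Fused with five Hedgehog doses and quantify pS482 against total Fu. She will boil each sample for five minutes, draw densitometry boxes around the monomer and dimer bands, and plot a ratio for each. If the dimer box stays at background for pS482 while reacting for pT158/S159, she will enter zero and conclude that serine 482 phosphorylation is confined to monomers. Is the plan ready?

The monomer curve is sound, but the dimer zeros would be false. Fu's SDS-resistant dimer contains pS482 that the antibody cannot recognize until the subunits separate. Activation-loop staining is no reassurance, because pT158/S159 remains visible on that same dimer. Summing the boxes would also mislead, as the dimer would add to total Fu while its pS482 went uncounted.

For each dose, she should affinity-purify Fu, run it on an SDS gel and cut out the dimer using the markers, which leaves the original monomers behind. After electroeluting and concentrating it, she should leave it at −18°C in 2× SDS loading buffer for 4 to 8 days.

She should then blot equal portions of intact and dissociated dimer for pS482 and the tag. Once the tag confirms dimer in one lane and monomer in the other, she can divide pS482 by tag signal in the released monomers. I recommend keeping the monomer analysis and building the dimer curve from these new ratios.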